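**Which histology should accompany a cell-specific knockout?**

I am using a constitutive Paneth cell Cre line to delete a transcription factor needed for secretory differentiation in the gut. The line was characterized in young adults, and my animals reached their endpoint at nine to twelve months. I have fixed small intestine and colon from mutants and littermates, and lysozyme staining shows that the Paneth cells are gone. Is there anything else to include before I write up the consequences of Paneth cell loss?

**Best answer**

Your animals are many months older than those used to characterize the line, and the deleted gene is needed by more than Paneth cells. That combination matters. Defa4-Cre deletion of Atoh1 serves as a Paneth ablation model at 6–10 weeks, yet older mice can lose secretory cells broadly in the small intestine while retaining them in the colon. The phenotype stays within its region but extends to other cell types, which lysozyme staining cannot reveal.

I would work through it as follows.

1. Write down the driver's intended targets and, separately, every lineage requiring your gene. The latter gives the possible extent of late loss wherever the driver is active.
2. Make predictions for each age and region. If yours is the Atoh1 cross, expect mostly enterocytes in the ileum at six months or beyond, with Paneth, goblet, and enteroendocrine cells depleted. The colon should keep its colonocytes, goblet, enteroendocrine, and tuft cells. It normally lacks Paneth cells.
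3. Score ileal tuft cells independently, since they can develop without Atoh1.
4. Add MUC2, chromogranin A, and DCLK1 stains, using each animal's colon as a positive control. Count these populations and lysozyme-positive cells per crypt-villus unit against age-matched controls. Include young mice to bracket any transition. The counts at your actual endpoint matter most.
5. Name the phenotype for the cells that are missing. Broad loss lets you compare small intestinal and colonic secretory functions. Paneth-specific claims need validated young animals and independent support, such as Cre-activated diphtheria toxin A ablation, which should leave no mutant clones.

Occasional recombination in stem cells could explain the progression, but that is untested. The evidence itself is sparse, qualitative, and drawn from mice with excess TNF. Onset is unknown, and other drivers or genes may behave differently, so let your own sections decide.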